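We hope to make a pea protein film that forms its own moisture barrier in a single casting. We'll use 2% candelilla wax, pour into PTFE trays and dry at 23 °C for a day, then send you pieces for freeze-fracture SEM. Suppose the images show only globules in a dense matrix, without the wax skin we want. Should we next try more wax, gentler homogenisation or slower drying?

All three options assume that a layer missing from the picture is missing from the specimen. That holds only if the layer would produce contrast. In an image dominated by the ridges and pits of a fracture, one material can pass into another without any visible seam.

For your film, the seam would lie between wax-rich and protein-rich zones. Globules would establish that part of the wax remained inside, leaving the rest unaccounted for. You could discard a recipe that already makes a skin, and spend weeks adjusting it against images that might miss the next skin too.

Pea protein and candelilla films dried this slowly can have three layers while their fractures show none, probably because the coated surface reveals so little besides relief. Wax can lie along the bottom as well as the top. The evidence is narrow and qualitative, so we can't promise that yours will separate.

We would first repeat the same recipe with Sudan III mixed into the wax before emulsification, alongside a wax-free film. Mark the tray sides. We'll look for dyed bands at both edges of cross-sections by differential interference contrast at about 200×, then search several fields on each face by SEM at 1000–2500× for porous crusts or irregular coatings. A higher water contact angle and lower vapour permeability than the control would be supporting evidence only. If bands accompany the globules, you already have a partly stratified film. Reformulate to encourage separation if the stain is evenly spread and the faces show no buildup.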